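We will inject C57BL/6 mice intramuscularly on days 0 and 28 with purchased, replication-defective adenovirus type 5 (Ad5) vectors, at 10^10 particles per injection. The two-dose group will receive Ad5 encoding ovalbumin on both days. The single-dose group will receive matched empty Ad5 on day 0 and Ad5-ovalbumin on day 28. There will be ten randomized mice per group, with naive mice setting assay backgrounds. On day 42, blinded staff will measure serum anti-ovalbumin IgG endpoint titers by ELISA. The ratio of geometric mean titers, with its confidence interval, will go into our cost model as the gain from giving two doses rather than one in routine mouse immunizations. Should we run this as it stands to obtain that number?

The ELISA will register antibody against ovalbumin, which the mice make only after the vector enters cells and expresses its transgene. A high ratio could therefore reflect either a strong response to two doses or poor delivery in the comparison group.

Antibodies against the vector should not themselves score on ovalbumin-coated plates, and naive sera establish the background. Randomization and blinding address allocation and reading bias, while the confidence interval will show how much precision ten mice per group provide. Both groups are also sampled 14 days after their last injection, which is a reasonable basis for comparison, although a primary response may still be rising then.

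The empty vector is harder to dismiss. It matches total particle exposure, but it carries the same capsid as Ad5-ovalbumin. An intramuscular dose of 10^10 particles is expected to induce neutralizing antibodies and vector-specific T cells well before day 28, even without replication. The single-dose mice would thus receive their only ovalbumin immunization against established Ad5 immunity, probably reducing antigen expression and titer, although findings vary and antibodies to some antigens have risen instead. A mouse given one routine dose faces no such obstacle.

It might seem that this cancels because both groups have Ad5 immunity on day 28. However, the two-dose group was primed against ovalbumin without interference, and its hindered boost is a real feature of that regimen. The hindered priming in the single-dose group exists only because of the control injection. The ratio would probably overstate the gain from a second dose, by an amount that neither these groups nor the confidence interval could reveal.

The study should therefore not run as it stands. Replace the day 0 empty Ad5 with formulation buffer, keep Ad5-ovalbumin on day 28 and the day 42 bleed, and use that ratio in the cost model as the gain measured two weeks after the final dose.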